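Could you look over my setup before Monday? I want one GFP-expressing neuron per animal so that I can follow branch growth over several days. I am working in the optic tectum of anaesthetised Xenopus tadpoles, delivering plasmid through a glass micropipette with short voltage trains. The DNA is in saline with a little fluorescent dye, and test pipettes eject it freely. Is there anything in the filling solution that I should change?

Keep the saline and go ahead. The filling solution becomes a concern in blind single-cell electroporation of mouse brain, where saline or artificial cerebrospinal fluid can give convincing contacts but no labelled neurons. Potassium gluconate internal solution is the default there. Your animals are tadpoles, in which saline-type solutions work, so that concern gives you no reason to reformulate.

1. Filter the plasmid mixture, and use the dye to check that each tip is open before entering the tectum.
2. Use the usual tadpole pulse settings rather than importing voltages from a mouse protocol.
3. Electroporate one site per animal and note its position, so that you can identify the same neuron at every session.
4. Screen the first few animals for GFP over the next day or two, then begin imaging those with one well-filled cell.

If several neighbours light up, lower the voltage. If nothing does, work through the ordinary checks of plasmid quality, tip blockage and the electrical circuit. Your present solution is a sound starting point.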